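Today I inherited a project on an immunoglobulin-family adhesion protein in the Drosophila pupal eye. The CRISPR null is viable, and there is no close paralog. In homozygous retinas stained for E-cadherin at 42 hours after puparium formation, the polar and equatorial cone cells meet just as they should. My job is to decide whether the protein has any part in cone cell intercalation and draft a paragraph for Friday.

A clean null rules out leftover protein, but every cell in these eyes has lost the same thing. If junctions compete on relative adhesion, their balance could have survived. I need mutant cells beside normal ones.

I will put this allele on an FRT chromosome and induce small, marked clones with heat-shock FLP. For each ommatidium, I will genotype all four cone cells and both primary pigment cells, since the protein could act at the quartet's outer edge.

The crucial thing is to keep positions separate. My classes will be anterior/posterior cells, which lose contact, polar/equatorial cells, which gain it, and the surrounding primaries, each split by one or both mutant. At 42 hours I will score old junction, four-way vertex, completed or missorted, then divide defective by total within each class. The comparisons are wild-type ommatidia in the same retinas and the homozygotes. Extra failures in mixed clusters would point to sensitivity to an imposed imbalance.

For Friday, I can write: "Intercalation finished normally in homozygotes. We have not yet tested whether differences between neighbors affect it."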